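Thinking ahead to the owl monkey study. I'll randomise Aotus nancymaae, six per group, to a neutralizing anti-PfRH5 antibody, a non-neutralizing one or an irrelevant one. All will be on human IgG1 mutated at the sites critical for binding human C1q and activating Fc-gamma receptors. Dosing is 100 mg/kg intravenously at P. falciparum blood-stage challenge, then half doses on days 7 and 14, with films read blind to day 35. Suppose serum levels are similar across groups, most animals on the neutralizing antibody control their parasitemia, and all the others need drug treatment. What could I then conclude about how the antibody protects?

The first mismatch I notice is that the Fc was silenced against human proteins but will meet owl monkey ones. Could monkey C1q or Fc receptors still engage it? Some residual binding is possible. However, these proteins contact conserved regions of the lower hinge and CH2 domain across primates, so removing critical contacts should impair binding in Aotus too. To change my interpretation, the remaining activity would have to do most of the work of controlling a parasite that multiplies severalfold every two days. That seems unlikely.

I next ask whether the controls would cancel any such activity. The irrelevant antibody covers general effects of a large human IgG dose. The non-neutralizing antibody carries the same Fc against the same antigen at similar serum levels, yet fails to protect. That cancellation is imperfect, because its epitope may be less accessible on the parasite. But an Fc explanation would then require both substantial escape from silencing and much better recruitment by the neutralizing antibody. PfRH5 is exposed only briefly during invasion, which makes it a poor target for such recruitment, while direct blockade is already a known property of this antibody. Testing binding to Aotus C1q and leukocytes would tighten the argument, but I would not expect it to reverse it.

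I would conclude that the antibody protects principally by neutralizing merozoite invasion, and that at this dose it does not need intact complement or Fc-gamma receptor effector function. Recognition of PfRH5 without neutralization is insufficient on this backbone. I would not extend that to saying an active Fc could add nothing, particularly at lower concentrations, or that the monkeys' own immune responses play no part in clearance by day 35.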